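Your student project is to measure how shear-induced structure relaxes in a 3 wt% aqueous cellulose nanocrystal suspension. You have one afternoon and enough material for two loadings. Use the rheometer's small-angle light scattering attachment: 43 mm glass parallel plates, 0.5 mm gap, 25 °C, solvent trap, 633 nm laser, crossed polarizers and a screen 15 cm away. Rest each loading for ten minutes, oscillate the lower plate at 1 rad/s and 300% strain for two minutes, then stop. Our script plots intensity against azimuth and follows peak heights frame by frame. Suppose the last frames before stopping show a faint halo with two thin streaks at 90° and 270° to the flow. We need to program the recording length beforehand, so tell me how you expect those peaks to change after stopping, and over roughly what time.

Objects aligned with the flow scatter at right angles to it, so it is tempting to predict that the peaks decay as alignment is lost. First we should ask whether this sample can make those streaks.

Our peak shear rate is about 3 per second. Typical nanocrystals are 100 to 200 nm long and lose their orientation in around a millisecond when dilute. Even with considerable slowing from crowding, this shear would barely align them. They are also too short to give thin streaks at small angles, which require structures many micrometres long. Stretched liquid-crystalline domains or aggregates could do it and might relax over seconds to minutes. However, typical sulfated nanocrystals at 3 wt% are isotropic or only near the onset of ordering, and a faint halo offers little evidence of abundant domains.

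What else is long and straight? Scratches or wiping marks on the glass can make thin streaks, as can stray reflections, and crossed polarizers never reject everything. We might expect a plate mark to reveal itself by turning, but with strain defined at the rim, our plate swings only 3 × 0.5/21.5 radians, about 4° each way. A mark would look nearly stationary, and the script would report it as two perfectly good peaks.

A blank would expose such a mark only if the beam crossed the same patch of glass. Even our small swing carries the rim 1.5 mm each way, enough to move a mark into or out of a narrow beam, and loading could leave the plate at quite another angle. A single blank might then look clean while the measurement shows streaks, and subtracting it would leave us calling them structure.

So before spending any sample, let us run water at the same optical settings, taking images every 45° around a full turn of the lower plate and in small steps across the intended swing. Any streaks there belong to the apparatus. We should clean them away if we can, and otherwise mask those sectors in every frame before the script looks for peaks.

If the glass is responsible, I expect no relaxation at all. The peaks will hold whatever height the stopping angle gives them. That is my leading suspicion, but it remains unproved until we see the blanks. Let us provisionally program ten minutes, beginning just before the stop, to leave room for a real domain signal. We will fit a decay only to features absent from all the blanks, and lengthen the second recording if they are still fading at the end of the first.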